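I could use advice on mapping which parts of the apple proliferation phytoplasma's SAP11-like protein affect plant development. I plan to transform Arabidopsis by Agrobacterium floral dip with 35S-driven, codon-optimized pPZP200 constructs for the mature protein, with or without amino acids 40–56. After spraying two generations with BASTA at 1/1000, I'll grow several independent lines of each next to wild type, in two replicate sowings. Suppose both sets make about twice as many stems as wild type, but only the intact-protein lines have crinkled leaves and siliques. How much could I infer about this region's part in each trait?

The main alternative I'd consider is that the deletion simply leaves less working protein, and crinkling needs a higher dose than branching. Insertion effects are unlikely to sort neatly by construct across several independent lines, but reduced stability would affect them all. However, your deletion lines branch just as strongly as the intact ones, which argues against gross misfolding or loss. A dose explanation needs branching to be saturated while every deletion line stays below the crinkling threshold. That is possible but less likely than a selective loss of activity, and comparing protein levels would settle it.

BASTA injury or the transformation itself is a poor explanation for the crinkling, since both sets went through the same process and only one shows it.

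You could reasonably infer that residues 40–56 are dispensable for the extra stems but needed for leaf and silique crinkling under 35S expression in Arabidopsis, so the traits are separable. That fits SAP11 proteins acting on different TCP transcription factors for branching and leaf shape. It wouldn't show that the region is sufficient for crinkling, or whether it contributes through target binding, localisation or protein abundance.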